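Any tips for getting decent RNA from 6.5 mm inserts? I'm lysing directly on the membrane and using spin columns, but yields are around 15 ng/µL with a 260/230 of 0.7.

That 260/230 is most likely a little guanidine carryover, which looks dramatic at 15 ng/µL because there is so little RNA to offset it. In 30 µL you have about 450 ng, usually fine for RT-qPCR and enough for many library preps.

To improve yield, remove all medium, rinse with PBS and cut the membrane into a tube containing 350 µL of lysis buffer with reducing agent. Vortex for a minute, homogenise through a shredder column or needle, and leave the membrane behind when loading. Lysing in the insert can lose liquid through the pores and leave cells at the rim.

For purity, add an extra wash with the final ethanol-based buffer, rolling the column to rinse its walls, then spin dry for two minutes in a fresh tube. Use a micro column, elute in about 15 µL after a few minutes' standing, and pass the eluate through again. Include on-column DNase if your assay needs it.

Quantify with a fluorescent RNA assay, since absorbance is unreliable this low, and check integrity before sequencing. A cDNA dilution series will reveal inhibition, with each fourfold step adding about two cycles if all is well.

If you still need more, pool two inserts onto one column. For very mucous cultures, TRIzol followed by column cleanup often works better.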